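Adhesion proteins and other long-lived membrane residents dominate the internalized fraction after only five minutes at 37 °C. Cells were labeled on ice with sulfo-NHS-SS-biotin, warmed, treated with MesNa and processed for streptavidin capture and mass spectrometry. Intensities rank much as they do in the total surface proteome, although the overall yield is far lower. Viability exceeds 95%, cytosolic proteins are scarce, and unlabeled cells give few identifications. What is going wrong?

Incomplete MesNa stripping is by far the likeliest cause. Only a small fraction of most surface proteins enters in five minutes, so even a few percent of uncleaved label can dominate, producing a faint copy of the surface proteome. Your unlabeled control cannot detect this.

Compare labeled cells kept on ice and stripped with your five-minute sample and an unstripped total. Blot the captured material for transferrin receptor and an abundant adhesion protein. If the adhesion signal is similar at zero and five minutes, it is residual surface label. Transferrin receptor should rise clearly, and if it doesn't, check that the cells warm quickly enough.

MesNa oxidizes readily, so dissolve it just before use at 100 mM in 50 mM Tris and 100 mM NaCl, at pH 8.6 when cold. Give three 15-minute treatments at 4 °C with rocking, then wash and quench with 20 mM iodoacetamide before lysis. Use subconfluent cells to improve access to junctions and the underside. Aim for a residual well below your measured uptake, since at 2% uptake even 98% removal leaves half the signal as background.

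If background persists, try a new bottle or cold, buffered TCEP, and extend uptake to 10 to 15 minutes. You can also mask the remainder on intact, quenched cells with 25 to 50 µg/mL free streptavidin for 30 minutes on ice. Wash extensively before lysis so it cannot mask internalized biotin. Residuals vary between labs and masking may not help, so check that it lowers zero-minute capture while preserving the transferrin receptor rise.

Include an identically processed zero-minute strip in every MS replicate, subtract it peptide by peptide, and call proteins internalized only when clearly above that background.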